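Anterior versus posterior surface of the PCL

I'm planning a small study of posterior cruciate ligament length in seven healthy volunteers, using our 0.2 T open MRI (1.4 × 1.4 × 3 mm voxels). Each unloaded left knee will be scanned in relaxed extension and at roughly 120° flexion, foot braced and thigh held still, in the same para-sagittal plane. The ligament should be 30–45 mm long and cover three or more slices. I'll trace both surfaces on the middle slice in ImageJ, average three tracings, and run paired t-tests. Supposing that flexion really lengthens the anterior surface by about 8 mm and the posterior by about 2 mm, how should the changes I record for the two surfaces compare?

Let's follow the length from ligament to number. The PCL is bowed in relaxed extension and straightens in flexion, so we trace along each surface, since a straight line between attachments would leave the curvature behind.

Next we cut a slice, and length can escape sideways if the ligament tilts or twists. For a 40 mm ligament, a 10° tilt hides roughly 0.6 mm, and 20° hides roughly 2.4 mm. Only the change between poses matters, and both surfaces share much of it. Twisting could bring different fibres into view, but erasing a 6 mm contrast would take a gross displacement. That is unlikely with a braced limb and a ligament spanning three slices, and we would see the attachments leave the image.

Then we turn pixels into a line. With 1.4 mm pixels, blurred edges and endpoints might give roughly 1–2 mm of error per change. Averaging tracings reduces hand scatter, though it cannot remove partial-volume blur.

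We should therefore record clearly greater anterior lengthening, near 8 mm against 2 mm, a difference of about 6 mm. The anterior change should be readily detected, while the posterior one may miss significance in seven knees. We should compare the two changes directly within each knee.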